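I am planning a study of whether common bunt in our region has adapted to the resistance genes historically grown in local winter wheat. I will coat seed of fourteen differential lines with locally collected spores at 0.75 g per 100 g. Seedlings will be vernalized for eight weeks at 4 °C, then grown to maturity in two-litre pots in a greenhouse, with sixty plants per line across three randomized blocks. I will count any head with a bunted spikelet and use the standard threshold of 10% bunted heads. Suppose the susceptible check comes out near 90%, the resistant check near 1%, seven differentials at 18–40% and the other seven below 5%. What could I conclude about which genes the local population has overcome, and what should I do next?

The straightforward reading is that the local population has overcome the seven genes whose lines exceed 10%. Before accepting it, we should ask what else could give that pattern.

Failed inoculation is ruled out by the 90% susceptible check. Sampling noise could matter near 18%, especially because heads on one plant are not independent, but it is unlikely to explain all seven lines. Wholesale failure of resistance does not fit the resistant check or the seven low differentials.

However, those lines only vouch for their own genes. The 10% threshold comes from field scoring, whereas we are using pots, prolonged artificial cold and a rule that counts a single bunted spikelet as a diseased head. Conditions this favourable to infection might let some resistances leak even against avirulent spores, while stronger ones hold.

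Our supposedly defeated lines also reach only 18–40%, far below the check. That could reflect virulent types making up part of a mixed population, or incomplete resistance in our greenhouse. Neither check separates these explanations, and repeating the same test would not either.

Even real virulence would not establish adaptation to local varieties. For that, we would need to know which genes were grown and compare with older collections or regions that did not grow them.

So we should report seven candidate virulences, with little or none detected against the other genes. Next, we should sow the same differentials and checks in a replicated autumn field nursery, using the same local spores and standard scoring. As a precaution, we should include a characterized reference race avirulent on the candidate genes, where locally permitted. I expect the low lines to stay low and some intermediate ones may join them, but I cannot confidently say which. We should call a gene overcome only if the field confirms it.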